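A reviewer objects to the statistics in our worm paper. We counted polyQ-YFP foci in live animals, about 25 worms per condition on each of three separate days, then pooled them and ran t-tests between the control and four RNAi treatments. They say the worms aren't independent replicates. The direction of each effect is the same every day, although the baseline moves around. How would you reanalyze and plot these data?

The reviewer is right: worms sharing a plate and day aren't independent, so treat day as the replicate (n = 3).

- Average each condition within each day, then run an ANOVA on those 15 means with treatment and day as factors, which absorbs the moving baseline. Log-transform the means if effects look proportional.
- Compare each RNAi with control using Dunnett's test, reporting effect sizes and 95% confidence intervals.
- Draw a SuperPlot, with individual worms as faint dots colored by day and large daily means connected across conditions.

A negative binomial mixed model with random effects for day and day-by-treatment also works, but gains little here. P values will probably rise. If a key result becomes borderline, add a fixed number of further days, scored blind.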